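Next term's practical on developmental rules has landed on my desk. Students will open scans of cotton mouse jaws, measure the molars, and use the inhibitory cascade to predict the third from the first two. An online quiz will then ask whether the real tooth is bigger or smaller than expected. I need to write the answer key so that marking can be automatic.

A single correct box would penalize careful students. In this species, someone using crown length will tend to find a third molar above prediction, while a neighbor using length times width on the same scans will tend to find it below. I can't mark either choice wrong, since it isn't settled which better captures development.

So everyone should do both. I'll supply one fixed set of complete rows and ask for maximum length and width on each molar. The spreadsheet will multiply these for area, then calculate D = (M3 − 2 × M2 + M1)/M1 in a length column and an area column. Students will average each column and read a positive mean as exceeding the prediction.

I'll work through those scans myself to make the key, because a small teaching set needn't match the species average. For discussion, students can show that an area ratio is a length ratio multiplied by a width ratio.

I'm replacing the quiz item with two questions, and full marks will require the direction for each named measure.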